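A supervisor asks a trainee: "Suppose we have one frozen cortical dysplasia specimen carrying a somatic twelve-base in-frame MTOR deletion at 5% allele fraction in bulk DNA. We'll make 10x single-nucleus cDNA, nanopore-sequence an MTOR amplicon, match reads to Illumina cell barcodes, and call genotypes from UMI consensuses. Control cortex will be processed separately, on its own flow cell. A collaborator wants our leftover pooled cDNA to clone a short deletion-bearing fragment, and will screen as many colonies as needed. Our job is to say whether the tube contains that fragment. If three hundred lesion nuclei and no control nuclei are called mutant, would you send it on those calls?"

What I have to establish is that deletion-bearing molecules are in the tube, which asks much less of the data than genotyping each nucleus correctly. Bulk DNA already shows the deletion exists, and a 5% allele fraction implies that about a tenth of cells carry it, if heterozygous. Finding it in the cDNA would be expected.

The control's zero is imperfect reassurance, because it comes from a different preparation and flow cell. Lower MTOR coverage or a cleaner run could yield fewer false calls there. Could a noisier lesion run account for three hundred nuclei, then? For a substitution or a one-base homopolymer indel, I would worry. But nanopore error would have to remove the same twelve bases, matching the independently known allele, in hundreds of separate UMI consensuses. A difference between flow cells isn't a credible source of that, and recurrent PCR slippage is a far poorer explanation than transcription of an allele known to be present.

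The lesion preparation also contains mutant ambient RNA and mutant templates for PCR chimeras, which the control lacks. Those, along with barcode misassignment, could inflate the number of mutant nuclei considerably. Yet each merely attaches a real mutant sequence to the wrong nucleus, and cloning ignores barcodes. Stray product from the bulk DNA assay wouldn't ordinarily carry matching cell barcodes and diverse UMIs.

Could the leftover differ from the aliquot I sequenced? The 10x cDNA is amplified before it is split, so both portions should contain copies of many of the same original molecules. MTOR's long transcript makes coverage of the site a concern in advance, but the reads would show that it was captured, and the collaborator needs only a short fragment. If mutant copies are rarer than the calls suggest, that means screening more colonies, which they have agreed to do.

I see very little risk that the tube lacks the fragment, and I would send it on those calls.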